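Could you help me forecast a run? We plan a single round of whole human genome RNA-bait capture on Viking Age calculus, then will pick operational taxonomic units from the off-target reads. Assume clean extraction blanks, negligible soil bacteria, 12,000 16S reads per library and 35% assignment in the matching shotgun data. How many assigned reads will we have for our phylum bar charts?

With clean blanks and so little soil signal, contamination needn't dominate your forecast.

Look instead at where the 35% comes from. A conversion rate describes a sample together with its preparation, and it can shift when the preparation changes, even though the sample is the same. Yours describes uncaptured libraries, so the 4,200 reads that it implies are probably an overestimate, and you could mistake a normal run for a failed one.

Expect about 2,100. Capturing human DNA from calculus tends to leave the share of reads that look like 16S intact, while roughly halving the share of those that can be assigned. We don't know why. Your charts should still resemble shotgun charts, since phylum proportions hold up at around 1,700 assigned reads. Treat one half as a starting value, measure it by putting several pre-capture and post-capture pairs through one pipeline, and draw the charts at equal assigned depth.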